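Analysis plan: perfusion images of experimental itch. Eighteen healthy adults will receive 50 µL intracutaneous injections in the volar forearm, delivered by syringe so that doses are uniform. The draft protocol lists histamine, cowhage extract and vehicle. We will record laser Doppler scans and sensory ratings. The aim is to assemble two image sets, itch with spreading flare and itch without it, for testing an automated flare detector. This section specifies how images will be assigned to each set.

The usual approach labels all cowhage images flare-negative, but cowhage is nearly flare-free only on spicules. Injected extract produces a flare roughly ten times larger, probably because it reaches deeper mechano-insensitive C-fibres. Our negative set would therefore contain large flares.

We will replace the extract with β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, each in synthetic interstitial fluid at pH 7.4. Both cause itch while largely sparing those fibres. A small local erythema after BAM8-22 will not be grounds for exclusion.

Injections will use separate sites, at least 10 minutes apart. We will scan at baseline, 1.5 and 3.5 minutes, and collect separate 0–10 itch and pain ratings every 10 seconds for 6 minutes. Area will equal the number of pixels exceeding baseline noise multiplied by pixel area, taking the larger post-injection value.

Our starting threshold for widespread flare is 1 cm², to be checked against vehicle and histamine. Because supporting evidence is limited, we will pilot both agents before assigning labels. Intended negatives with spreading flare or peak itch below 1 will be reviewed individually.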